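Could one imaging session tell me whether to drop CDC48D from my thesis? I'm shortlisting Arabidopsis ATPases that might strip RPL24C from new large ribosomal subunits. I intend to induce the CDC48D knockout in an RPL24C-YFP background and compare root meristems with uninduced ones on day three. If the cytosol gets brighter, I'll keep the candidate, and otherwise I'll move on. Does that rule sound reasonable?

You would wrongly cross CDC48D off the list. Its knockout lowers the initially strong cytosolic RPL24C-YFP signal in meristems, while in callus it raises native RPL24C in cytosolic 60S fractions. Perhaps the high starting signal conceals retention, or perhaps YFP interferes with recycling. The cause remains open.

Build your rule around YFP-NOG1-1 or BUD20-YFP. Treat seedlings with 5 µM β-estradiol at five days old and image at eight, alongside several mock-treated roots of the same age. Verify the knockout, hold acquisition settings constant, and count a background-subtracted cytosolic increase as positive when it stands clear of control variation.

Can you count on the swap? For seeing a response to CDC48D loss in this tissue, yes, that is known to work. It cannot guarantee that RPL24C release is the affected step, since the order of departure is borrowed from yeast. Even 60S mass spectrometry, which detects RPL24C itself, measures co-sedimentation and not release. Keep CDC48D, image YFP-NOG1-1, and add the mass spectrometry as your second line of evidence.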